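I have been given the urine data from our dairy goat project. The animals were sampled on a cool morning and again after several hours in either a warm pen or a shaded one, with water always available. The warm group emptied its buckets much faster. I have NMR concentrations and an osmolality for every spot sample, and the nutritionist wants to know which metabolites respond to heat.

My first impulse is to divide everything by osmolality, but those buckets bother me. Division works only for compounds that thin out along with the urine. If osmolality falls from 1,200 to 400 mOsm/kg, an unchanging background signal appears to triple. If the warm goats have more dilute urine, I would report their thirst as metabolism. Creatinine or probabilistic quotient normalization would repeat the mistake, so I need to screen the raw numbers.

First, I will open the spectra of the most watery samples and check assignments and fits, since the software can put a number on noise. I will count values below the quantification limit for each pen at each time. Good morning spectra are not enough. Anything broadly unreliable gets excluded or confined to comparisons where it is measurable. Where only a few readings are low, I will keep and flag them. True nondetects stay censored, because a filled-in constant would produce exactly the false rise I fear.

Second, I will plot log raw concentration against log osmolality. A slope near one supports division, while a narrow, level band does not. I will also look within each pen and time, as a real increase during dilution could flatten the overall line. No cutoff has been validated, so I must weigh slope uncertainty and assay precision. Compounds that ignore dilution leave the normalized table with a written reason, and I can examine any important ones undivided.

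Only then will I divide µmol/L by mOsm/kg, giving roughly µmol/mOsm, and take logarithms for the model. Any time course resembling one over osmolality gets another look.

Complete timed collections would have let me compare concentration times volume over matching intervals, but spot samples cannot provide that check. I should tell the nutritionist this, and warn that the list may shrink considerably.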